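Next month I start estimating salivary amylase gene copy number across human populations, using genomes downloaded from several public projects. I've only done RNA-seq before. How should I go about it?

I would estimate AMY1 copy number from read depth, starting with the 30x 1000 Genomes CRAMs, which are uniformly processed on GRCh38. You only need the amylase region on chromosome 1 and some control regions, so stream those with samtools, using the exact reference FASTA behind the CRAMs.

The main change from RNA-seq is that you must keep multimapping reads. GRCh38 contains three nearly identical copies, AMY1A, AMY1B and AMY1C, so a mapping quality filter discards most of your signal. Run mosdepth with a mapping quality threshold of zero, excluding duplicates and secondary alignments. Use equivalent intervals in each copy, avoiding interspersed repeats and stretches that attract reads from the pancreatic genes AMY2A and AMY2B. Add the three mean depths, divide by the depth of a few thousand GC-matched, stable autosomal windows, and multiply by two. That gives diploid copy number, usually between 2 and about 18.

Pilot this on 100 samples, including some with Human Pangenome Reference Consortium assemblies or published droplet digital PCR values, which are more reliable than qPCR. Estimates should cluster near integers, with even numbers predominating. Measure AMY2A too, because it and AMY1 are usually both odd or both even, a handy free check. If the clusters smear, look at GC correction first.

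Then add HGDP and the Simons Genome Diversity Project. Your biggest risk is mistaking a project difference for a population difference, so record library preparation, read length, reference and alignment command, and compare individuals sequenced by more than one project. Where references differ, realign to a common one. Aligners and settings can also divide reads differently between similar genes. Summed depth may tolerate this, so check by remapping a few whole genomes per project with the 1000 Genomes pipeline, and remap the rest if estimates shift. Skip exomes, and analyze low-coverage genomes separately, since they suit population averages better than individual calls.

For the comparisons, use unrounded estimates, remove relatives and duplicate individuals, and account for project and ancestry. If you later need haplotype structure, move to long-read assemblies, because depth only gives the total across both chromosomes.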